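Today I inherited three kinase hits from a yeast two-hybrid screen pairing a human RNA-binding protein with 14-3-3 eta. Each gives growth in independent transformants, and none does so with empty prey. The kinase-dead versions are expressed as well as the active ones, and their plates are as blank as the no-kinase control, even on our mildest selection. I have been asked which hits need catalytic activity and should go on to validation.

The standard filter keeps hits whose dead mutant stops growing, and its weakness is that it can discard a kinase that both bridges the partners and phosphorylates the bait. That happens when the inactive protein holds bait and prey together well enough to run the reporter. With a 14-3-3 prey, I would have to leave any such hit undetermined.

Here, though, no dead mutant supports growth, even under mild selection, and poor expression does not explain it. There is no catalysis-independent growth to conceal anything, and the filter throws nothing away. I can read these plates in the ordinary way.

I will record all three as requiring activity in yeast and send them to routine validation. That means expressing the bait in mammalian cells with active kinase, dead kinase or vector, then measuring phosphorylation per unit of bait and prey binding relative to input. They remain candidates until then, since growth does not identify which protein was phosphorylated. I have no rejected hits to reconsider.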